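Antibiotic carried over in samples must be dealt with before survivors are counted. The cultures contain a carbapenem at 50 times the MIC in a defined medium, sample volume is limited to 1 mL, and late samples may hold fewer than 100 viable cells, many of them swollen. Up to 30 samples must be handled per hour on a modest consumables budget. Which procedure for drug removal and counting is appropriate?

Inactivate the drug with a validated carbapenemase (ordinary penicillinase won't work) and count by most probable number (MPN) in your defined medium. Swollen cells may recover in liquid yet die on rich agar.

Inoculate eight wells each with 100, 10 and 1 µL of sample, prediluting dense samples. Incubate until no new wells turn turbid. Expect two- to threefold uncertainty.

Plating losses are uncertain for your system, so compare with membrane filtration on treated cultures from each condition, and filter wherever counts agree. Dilute into 10 mL of warm, drug-free medium of matching osmolarity, filter gently (0.45 µm), rinse twice with 10 mL, and transfer promptly to agar. Count at 24 and 48 hours. A manifold with reusable sterile funnels should manage 30 samples hourly. Save membranes by plating dense samples at dilutions of 100-fold or more.

Validate drug removal with about 100 cells spiked into medium with and without drug.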